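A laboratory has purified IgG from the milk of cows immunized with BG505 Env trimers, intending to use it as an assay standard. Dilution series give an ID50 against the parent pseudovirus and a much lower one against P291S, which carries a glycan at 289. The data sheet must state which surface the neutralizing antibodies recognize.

Suppose, as an approximation, that antibody activities add. The parent titer is then H + V + C + O, representing the 241/289 hole, C3/V4, C3/465 and other sites.

P291S can remove both H and V. Its drop may therefore equal H + V, and attributing everything to H inflates the hole response while concealing C3/V4. Separating the terms requires mutants that remove different combinations, each measured as R = 100 × mutant ID50 / parent ID50, with R below 50% flagged.

1. S241N removes H, so low R with C3/V4 mutants tolerated supports the hole. It can also remove fusion-peptide activity within O, so footprints need confirmation.
2. Changes at 357–360 or 396 reduce both V and C, establishing only "C3-region."
3. Deleting glycan 339 or 392 reduces guinea pig-type V. Together with step 2 and tolerance of S241N, this supports C3/V4.
4. T465N reduces C. Together with step 2 and tolerance of both hole knock-ins, this supports C3/465, though its effect on V is unestablished.

Thus the mutants must be tested separately and interpreted jointly. Cattle antibodies may behave differently, so check assignments by Fab–trimer imaging.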